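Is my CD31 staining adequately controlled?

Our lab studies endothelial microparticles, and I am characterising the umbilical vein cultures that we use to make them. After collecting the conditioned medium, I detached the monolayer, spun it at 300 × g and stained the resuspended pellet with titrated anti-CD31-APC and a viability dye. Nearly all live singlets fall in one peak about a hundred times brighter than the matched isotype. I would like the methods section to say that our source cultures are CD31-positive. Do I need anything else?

The material you stained is the detached monolayer, gated on live singlets, so these events are intact cells. Your claim is also about the cells. A bright, uniform peak for a well-established endothelial marker supports it, and you can write the sentence as planned.

Isotype comparisons become misleading when the stained objects are shed microparticles. These carry little antigen, and antibody sticking to them can give a shift above isotype even when the target is missing. Such experiments need particles from antigen-negative cells stained with the same antibody. You are not interpreting a particle signal, so preparing those would add nothing to this measurement.

Finish the analysis as ordinary cell phenotyping. Show the scatter, singlet and viability gates, overlay the CD31 and isotype histograms, and give the percentage positive and the median fluorescence. State the clone, antibody concentration, passage number and detachment method so that others can repeat it. Keep the wording about the source cultures, as you have it now, because this result does not tell you what their microparticles carry.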